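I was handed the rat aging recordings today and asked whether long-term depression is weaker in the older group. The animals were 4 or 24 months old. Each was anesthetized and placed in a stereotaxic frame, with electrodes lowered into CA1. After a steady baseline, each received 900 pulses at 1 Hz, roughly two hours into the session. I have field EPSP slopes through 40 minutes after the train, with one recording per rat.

Does that two-hour start matter? In acute slices it would worry me, because 1 Hz LTD can take hours after cutting to develop fully, especially in old tissue, and even matched groups can show a temporary gap. But these responses came from the intact brain. Nothing was sliced, so I have no recovery from slicing to wait out. I'll go ahead normally, calculating each rat's percentage drop from baseline at 30–40 minutes after the train, comparing the ages with one value per animal, and reporting the difference with its confidence interval.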